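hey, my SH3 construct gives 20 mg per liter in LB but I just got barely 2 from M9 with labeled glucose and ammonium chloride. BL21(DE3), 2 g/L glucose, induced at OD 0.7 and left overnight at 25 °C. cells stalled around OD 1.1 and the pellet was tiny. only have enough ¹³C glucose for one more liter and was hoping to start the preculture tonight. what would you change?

I'd grow the cells in LB and move them into labeled M9 just for expression, so your glucose goes into protein. Start tonight's preculture from a fresh transformant, but hold back the ¹³C until a small test works. Your tiny pellet suggests poor growth is the main problem. My first suspect is the medium (missing trace metals or poor adaptation), followed by glucose running out, then acidification or induction stress. Normally 2 g/L supports an OD of around 2.

Make fresh M9 at pH 7.4 with 1 g/L ammonium chloride, 2 mM MgSO₄, 0.1 mM CaCl₂, trace metals including iron, and 10 mg/L thiamine. Use 4 g/L glucose, even if that means making only 500 mL. Doubling the phosphate helps hold the pH.

For 500 mL, grow 2 L of LB to OD 0.6–0.8, spin gently, wash once in M9 salts without carbon or nitrogen, and resuspend in the labeled medium. Shake in a 2 L or larger baffled flask for an hour at 37 °C, cool to 25 °C, and induce with 0.5 mM IPTG. Dense cultures use up glucose quickly, so the best harvest may be at 6–8 hours.

Tomorrow, rehearse this with ordinary glucose in two 25 mL cultures, leaving one uninduced. Check OD, pH and glucose (urine test strips work) at 4 hours, 8 hours and overnight, and run soluble fractions on a gel. If both stall with glucose left, suspect the medium, particularly buffering if the pH is near 6. If glucose is gone, harvest earlier or use fewer cells. If only the induced one struggles, try 0.1 mM IPTG at 18–20 °C.

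The transfer can cost a few percent of incorporation, so check the intact mass. If you need maximum labeling, use an overnight M9 preculture instead, grow in the improved medium and induce near OD 1. And keep the 2 mg, which could give you about 0.5 mM in a Shigemi tube.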